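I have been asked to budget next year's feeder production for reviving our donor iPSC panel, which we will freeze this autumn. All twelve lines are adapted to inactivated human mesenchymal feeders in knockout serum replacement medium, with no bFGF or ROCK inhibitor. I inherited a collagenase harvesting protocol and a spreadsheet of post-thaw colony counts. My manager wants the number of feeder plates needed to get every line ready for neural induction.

My plate total depends on colonies per vial, because weak thaws mean extra expansion. The spreadsheet only describes clumps. I would normally protect those, but on these feeders fully dissociated cells can bring back more colonies, so I might be budgeting for an avoidable loss.

I will pilot Accutase alongside collagenase on matched wells. That means a PBS rinse, 1 ml per six-well-plate well for about nine minutes at 37°C, gentle pipetting and 4 ml of medium. I then strain, count, spin five minutes at 200 × g, and freeze each well separately in DMSO medium. I will not order bFGF for the thaws, since here it holds back single-cell recovery.

From triplicate recovery wells, I will average the undifferentiated, alkaline phosphatase-positive colonies at day 12 and divide by the fraction of the original well each received. That yield and our split ratios give the passages, and hence plates, per line.

No dependable multiplier exists, so the budget waits for my counts. It must also cover karyotyping and marker staining, as single-cell handling may enrich abnormal cells.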